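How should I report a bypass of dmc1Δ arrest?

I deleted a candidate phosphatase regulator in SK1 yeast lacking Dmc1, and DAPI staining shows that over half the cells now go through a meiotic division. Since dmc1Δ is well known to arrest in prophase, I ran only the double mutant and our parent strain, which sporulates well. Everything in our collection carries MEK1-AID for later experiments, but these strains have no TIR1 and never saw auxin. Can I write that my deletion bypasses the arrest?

That sentence could credit your deletion with divisions that dmc1Δ MEK1-AID cells would make anyway. A degron can lower a protein as much as tenfold, even without auxin or TIR1. Your parent repairs its breaks and might manage with little Mek1, whereas dmc1Δ cells depend on Mek1 to stay arrested. A shared tag therefore need not cancel out.

First score divisions in two missing strains: tagged dmc1Δ and the double mutant with native MEK1. Then complete the set, so that you have the wild type, both singles and the double in each background. Blot tagged and untagged cells at matched meiotic stages with an antibody to Mek1 itself, because an anti-tag antibody misses the reference.

Within each background, subtract the fraction dividing in dmc1Δ from that in the double mutant, taking errors from independent cultures. Bypass that persists with native MEK1 belongs to your deletion. Bypass in tagged dmc1Δ makes the tag a suppressor, and bypass requiring both changes is a joint effect.

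Your tag may well be harmless. If protein levels and mutant phenotypes match the untagged controls, keep your sentence.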